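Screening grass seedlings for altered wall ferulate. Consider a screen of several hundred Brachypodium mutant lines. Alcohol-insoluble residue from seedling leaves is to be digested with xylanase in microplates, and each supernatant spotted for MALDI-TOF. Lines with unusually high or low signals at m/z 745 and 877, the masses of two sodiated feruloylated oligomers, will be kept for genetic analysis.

Alcohol washing leaves the acetyl esters of xylan in place, so these digests may contain acetylated fragments. In young wheat grain, such fragments are intense, and the M+2 isotopes of those at 743 and 875 fall on both screening masses. In at least one cultivar, weak peaks assigned to feruloylated oligomers cannot be distinguished after xylanase alone but are visible when acetylxylan esterase is included. If Brachypodium behaves similarly, an acetylation mutant could pass for a ferulate mutant.

Begin by examining a wild-type digest for ladders in 42 Da steps. If they appear, digest matched aliquots with GH11 xylanase and increasing amounts of CE6 esterase, starting from none, until the ladders are lost. Signals at 745 and 877 that fade with them must not be scored as ferulate. In that event, test whether the esterase removes ferulate, using mature wheat grain that shows the peaks without it.

If both signals persist above noise, screen the collection at that esterase dose, with a companion xylanase-only well for each line to record acetylation.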